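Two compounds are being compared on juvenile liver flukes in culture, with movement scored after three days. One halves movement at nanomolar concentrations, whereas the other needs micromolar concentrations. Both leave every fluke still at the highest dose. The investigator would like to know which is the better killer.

Stain the same flukes with fluorescein diacetate and propidium iodide before ranking anything. With live and killed controls staining correctly, compare 100 × green-only flukes / flukes examined at each dose.

Movement needs working nerves, muscles and energy, so a compound can stop it while cells remain intact. The score then reaches zero, and subsequent death cannot lower it. Juveniles can remain alive like this for days, even at roughly a thousandfold the motility IC50. The weaker inhibitor could therefore be the better killer. Until you have stained, report only motility inhibition.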